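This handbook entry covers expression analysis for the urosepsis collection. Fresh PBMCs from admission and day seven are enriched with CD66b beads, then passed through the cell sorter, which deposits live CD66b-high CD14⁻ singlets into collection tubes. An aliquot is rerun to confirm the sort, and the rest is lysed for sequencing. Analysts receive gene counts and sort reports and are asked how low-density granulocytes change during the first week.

Analyze these samples as low-density granulocytes with the standard paired workflow. That name becomes doubtful when a bead fraction from septic PBMCs is used directly, because CD66b-low CD14⁺ monocytic cells can be captured and counted as pure product. Here the sorter has already excluded them.

1. Confirm that each rerun aliquot met the usual acceptance threshold. Because the gate requires bright CD66b and absent CD14, this figure does describe granulocyte content.
2. Review RNA quality and library depth. Granulocytes give little RNA, and weak libraries can distort a comparison.
3. Filter out barely expressed genes and normalize the counts, so that sequencing depth is not mistaken for biology.
4. Fit a model with patient and sampling day as terms. Each person then serves as their own baseline.
5. Report fold changes with false discovery rate control, since thousands of genes are tested. No adjustment for monocytic content is needed.
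6. State the sorting gate in the methods so that readers know which cells were studied. Leave out unqualified MDSC labels, which require evidence of T-cell suppression.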